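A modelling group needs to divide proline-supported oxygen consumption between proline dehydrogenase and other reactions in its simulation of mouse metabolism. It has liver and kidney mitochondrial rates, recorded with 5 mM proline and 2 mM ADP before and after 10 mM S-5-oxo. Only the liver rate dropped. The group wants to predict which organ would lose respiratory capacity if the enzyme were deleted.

Write respiration as R = B + P, where P depends on the enzyme. An inhibitor suppressing fraction f of P produces a drop D = fP. Equating D with P assumes f = 1.

For S-5-oxo, f is appreciable in liver but near zero in kidney, leaving kidney P undetermined. Evidence is limited, so verify inhibition in each tissue.

Remeasure at unchanged proline with 2, 5 and 10 mM tetrahydro-2-furoic acid, which inhibits both. Use the largest drop as a lower bound on P before simulating deletion.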